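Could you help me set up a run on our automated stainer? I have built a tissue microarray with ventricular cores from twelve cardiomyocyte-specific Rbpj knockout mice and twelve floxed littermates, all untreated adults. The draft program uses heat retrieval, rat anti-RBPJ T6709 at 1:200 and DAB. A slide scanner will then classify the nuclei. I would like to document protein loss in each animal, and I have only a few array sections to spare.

Most people would run that program, then add antibody or amplification when the controls came out pale. That would probably waste your sections, because T6709 reflects Notch activation and barely stains quiet myocardium despite the RBPJ there. Load a total-RBPJ antibody instead, such as Cell Signaling's D10A4, starting at 1:300 with pH 9 retrieval and anti-rabbit detection. Before scoring, require positive nuclei in littermates and positive non-myocytes in knockouts. Not every laboratory sees this difference between clones, so test both on ordinary control sections in your instrument before committing the array.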